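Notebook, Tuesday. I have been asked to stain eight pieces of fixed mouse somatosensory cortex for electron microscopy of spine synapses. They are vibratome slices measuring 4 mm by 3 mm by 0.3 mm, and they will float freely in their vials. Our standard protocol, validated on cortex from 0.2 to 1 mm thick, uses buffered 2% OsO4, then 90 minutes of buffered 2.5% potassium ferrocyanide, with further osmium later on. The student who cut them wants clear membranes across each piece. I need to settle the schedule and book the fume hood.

Do these need different timing? That question arises in tissue thicker than about 1 mm, where ferrocyanide can draw osmium out of the exterior before it has treated the core. For such a block, without a suitable protocol, I would try several durations and compare edge with centre.

These slices are 0.3 mm thick, however. Reagents enter through both broad faces, so nothing lies more than 150 μm from the bath, whatever the width. Our protocol already covers that thickness. I will run it as written, including the 90 minutes and the later osmium.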